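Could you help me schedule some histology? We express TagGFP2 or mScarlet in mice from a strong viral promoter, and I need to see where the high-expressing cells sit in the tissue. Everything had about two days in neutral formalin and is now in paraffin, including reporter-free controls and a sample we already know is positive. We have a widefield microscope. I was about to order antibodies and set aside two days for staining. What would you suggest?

Book an hour for a direct look first, because your proteins may still be glowing. Both can stay visible after that fixation and routine embedding when cells contain a lot of them. Antibodies might only give you a brighter version of the same map, and hot antigen retrieval could destroy the fluorescence you already have.

Here is how I would organize the work.

1. Cut consecutive 5 μm sections from your samples, the known positive and a reporter-free control. Put spares aside for antibodies.
2. Heat one slide from each at roughly 60°C, only long enough to liquefy the wax.
3. Run them through two xylene baths, then 95% ethanol, 75% ethanol and distilled water. Start with 3 minutes in each.
4. Go straight from water to an aqueous antifade mountant containing DAPI. Leave out retrieval, blocker and antibodies.
5. Get your bearings in DAPI and capture the reporter right away, with FITC filters for TagGFP2 or a suitable red set for mScarlet.
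6. Keep the brightest cells just under saturation, then lock those settings for the negative control.
7. Trust signal that has the shape of cells and plainly beats the same structures in the control. Objects that light up both green and red are likely autofluorescence.

Please don't treat success as guaranteed. The evidence is descriptive and comes from mouse lung, and other labs get inconsistent results with other reporters and tissues, even at high expression. Check your setup by immunostaining the section next to your known positive. If the patterns agree, that supports using direct images for your map. If staining reveals many more cells, the direct view is undercounting.

Use the other spares whenever a sample looks faint, empty or uncertain, or if you later need the low expressers. Never call a sample negative from an unstained slide alone.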